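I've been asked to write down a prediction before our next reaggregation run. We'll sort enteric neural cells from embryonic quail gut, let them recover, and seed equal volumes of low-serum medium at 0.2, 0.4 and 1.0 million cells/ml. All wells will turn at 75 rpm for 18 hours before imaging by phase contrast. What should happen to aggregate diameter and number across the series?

What we're varying is how crowded the parts are when assembly begins, and that can affect both how fast clusters grow and how many are founded. Thinking only about collisions, I'd predict bigger clusters. Thinking only about a built-in growth limit, I'd predict identical ones. But if founders are plentiful and don't merge later, they can strip the suspension before any reaches full size.

Here neurons move inward and leave a weakly adhesive coat of crest cells, which probably keeps those early clusters apart. The coat has experimental support, while its link to density is conjecture. Either of my first two guesses would put the top well's diameter too high and its count too low.

Where the change sets in is something I have to know about quail cells: despite self-limiting growth, size is steady only from roughly 0.17 to 0.5 million cells/ml, then declines. So I predict similar diameters at 0.2 and 0.4 million, with about twice the count at 0.4. At 1.0 million I predict smaller aggregates, and more than five times the count at 0.2. I'll size at least 50 per condition and tile whole samples for number. If diameter drops without that excess in number, I'll look for dead or unincorporated cells.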